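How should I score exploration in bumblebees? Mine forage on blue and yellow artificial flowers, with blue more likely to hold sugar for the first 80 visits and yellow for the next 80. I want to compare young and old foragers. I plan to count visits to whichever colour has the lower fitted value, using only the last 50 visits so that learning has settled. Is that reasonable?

Split those visits by whether they go to the bee's original favourite, dividing each count by the visits on which that colour was valued lower. Most will be returns to the favourite, so stronger habit alone can raise your score. Your late window does not fix this, because habit can linger dozens of visits after values adjust. Also score the plateau before the switch, when habit and value agree. Generally more random bees should score higher there too. An excess only toward the former favourite afterwards suggests habit or slow relearning, though it proves neither.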